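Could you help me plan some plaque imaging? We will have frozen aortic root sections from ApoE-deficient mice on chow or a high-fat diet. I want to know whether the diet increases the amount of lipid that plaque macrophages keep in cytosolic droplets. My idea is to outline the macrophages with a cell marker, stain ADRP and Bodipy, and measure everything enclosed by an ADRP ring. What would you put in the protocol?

I would add LAMP-2 before treating those rings as droplets. Cultured RAW264.7 macrophages given hemisuccinate-enriched LDL form ADRP rings while probably storing most of their lipid in endolysosomes. Labs do not all agree on that result, and it may not extend to plaques, but it is a reason to check your tissue.

1. Stain ADRP, LAMP-2 and Bodipy on the same section, alongside your cell marker. Use one permeabilization that you have confirmed keeps every signal.
2. Process macrophages loaded with acetylated LDL in parallel as a droplet reference.
3. Trace intensity across deposits in single optical slices. A Bodipy core between LAMP-2 peaks indicates an endolysosome. Shared ADRP and LAMP-2 rings mean ADRP alone is unreliable, whereas separately ringed deposits are two populations.
4. Try scoring first with a LAMP-2 threshold that leaves reference droplets negative. Express each class as a share of the cell's Bodipy volume, keeping double-positive and unresolved deposits apart.

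Base the diet comparison on the ADRP-positive, LAMP-2-negative lipid, and show the other classes next to it.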